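**When is it too soon to score a sample?**

Two types of *Campylobacter fetus*, a bacterium of cattle, are told apart by a strip that darkens with hydrogen sulfide. Some producers need five days to darken it, so the standard reading on day three files them among the non-producers.

Brain slices from normal mice lose neurons only some twenty weeks after prion infection. An endpoint adapted from faster slices, which overproduce prion protein, finds no damage for a drug to prevent. In both, fast cases set the cutoff and slow ones are recorded as failures.

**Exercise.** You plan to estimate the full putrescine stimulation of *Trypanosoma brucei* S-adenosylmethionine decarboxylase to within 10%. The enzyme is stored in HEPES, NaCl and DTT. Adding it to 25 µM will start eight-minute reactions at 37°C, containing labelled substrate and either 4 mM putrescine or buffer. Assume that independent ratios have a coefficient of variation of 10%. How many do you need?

**Solution.** Before counting replicates, ask whether the response will be complete when it is scored, because repeating a premature reading only makes the wrong value more precise. The eight minutes of contact correspond to day three for the strip and the early harvest for the slices. Although the mechanism is unproven, this enzyme appears to respond slowly even to millimolar putrescine, so the mean would probably be too low.

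A longer reaction would still include the sluggish beginning, so put the delay ahead of it. Incubate substrate-free enzyme, capped, for two hours at 37°C, with 4 mM putrescine in one arm and buffer in the other. Basal activity reportedly survives unchanged. Start with prewarmed substrate, holding putrescine at 4 mM, and quench within the linear range. About seven such pairs should give a 95% confidence interval within ±10%.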